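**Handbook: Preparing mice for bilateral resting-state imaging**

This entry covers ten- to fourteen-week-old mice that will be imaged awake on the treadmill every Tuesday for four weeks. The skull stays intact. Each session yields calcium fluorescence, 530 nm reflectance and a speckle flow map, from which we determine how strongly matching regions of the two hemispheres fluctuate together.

1. **Leave clean, dry bone untreated.** Urea/detergent clearing looks impressive but commonly deteriorates within weeks. EDTA does not measurably help vessel visibility.
2. **Attach the plate and allow ten minutes.** Wet glue must stay out of the field.
3. **Apply a small central drop of UV-curing NOA61.** You control when it sets, whereas cyanoacrylate and methacrylate tend to harden around defects. Flooding the well makes the surface uneven.
4. **Lower a coverslip, 10 mm wide and 0.15 mm thick, and fill from its margins.** Keep the top clean, because smears block the view.
5. **Remove every bubble under magnification.** This matters most, since anything left becomes permanent and invalidates correlations with the opposite side.
6. **Cover the eyes and cure.** Try two to five minutes at 310–330 nm on a spare drop first. Prolonged exposure heats tissue.
7. **Cap the glass, then cement around the plate.** The cap keeps cement off the window.
8. **Image today and weekly, recording obscured area and vessel visibility.** Evidence is limited and reports from elsewhere disagree, so confirm that your own windows last.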